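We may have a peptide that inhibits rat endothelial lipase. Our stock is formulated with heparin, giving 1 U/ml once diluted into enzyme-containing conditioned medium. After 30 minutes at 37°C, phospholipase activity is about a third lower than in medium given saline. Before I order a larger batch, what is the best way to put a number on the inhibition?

Compare the peptide with a control containing 1 U/ml heparin, warmed for equally long. Heparin alone can accelerate soluble human endothelial lipase's inactivation enough to mimic an effect this large, and neither saline nor a time-zero reading corrects for that. The evidence is sparse and may not apply to rats, so check directly.

Follow saline, heparin alone and your formulation for an hour, sampling often early on, and include heparin-free peptide if obtainable. At each time, calculate inhibition as 1 − (formulation activity / heparin-only activity). Order more only if inhibition remains.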